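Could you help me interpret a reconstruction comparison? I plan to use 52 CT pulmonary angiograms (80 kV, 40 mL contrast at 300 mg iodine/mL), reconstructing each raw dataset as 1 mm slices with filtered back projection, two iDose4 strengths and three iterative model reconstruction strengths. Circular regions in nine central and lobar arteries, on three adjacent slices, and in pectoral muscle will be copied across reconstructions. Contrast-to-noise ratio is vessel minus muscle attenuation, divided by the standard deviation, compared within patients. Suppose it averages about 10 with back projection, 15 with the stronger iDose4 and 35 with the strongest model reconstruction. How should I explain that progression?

An iodinated contrast molecule enters an arm vein, passes through the right heart and reaches the pulmonary arteries within seconds. There it absorbs photons strongly at 80 kV before washing onward. Its contribution is fixed during that brief scan, so all six reconstructions describe the same molecules at the same moment. Bolus timing and dilution cannot explain differences within a patient.

Reconstruction could nevertheless shift the attenuation assigned to that iodine, particularly at vessel edges. To explain the progression, however, the vessel-to-muscle difference would have to rise 1.5-fold and 3.5-fold, meaning hundreds of Hounsfield units. In central and lobar arteries, which are wide relative to the image resolution, shifts of roughly a few units to ten are more plausible. The copied regions already provide the means needed to confirm this.

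The progression therefore reflects increasing noise suppression at essentially unchanged enhancement. Ratios of 10, 15 and 35 imply that noise falls by about a third with the stronger iDose4 and about 70% with the strongest model reconstruction. iDose4 reduces noise in the projection and image data, while model reconstruction uses statistical and system models with stronger regularisation. Reporting attenuation and standard deviation alongside the ratio will show this gain in measured image quality, although embolus detection is a separate endpoint.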